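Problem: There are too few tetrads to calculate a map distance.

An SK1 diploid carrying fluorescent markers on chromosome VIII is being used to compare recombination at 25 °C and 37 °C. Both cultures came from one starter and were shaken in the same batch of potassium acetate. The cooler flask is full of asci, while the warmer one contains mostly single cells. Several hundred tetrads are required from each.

The telling detail is that the hot sample was in liquid. At 37 °C, SK1 sporulates poorly in flasks but well on agar, so change the method before reducing or shortening the heat. Resuspend a 5 mL overnight YPD culture in 450 µL sterile water and spread 150 µL per sporulation plate (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar). Give both temperatures ten days on plates. Confirm the recovery by counting four-spored asci, as this remedy is established for few strains and does not rescue every background.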